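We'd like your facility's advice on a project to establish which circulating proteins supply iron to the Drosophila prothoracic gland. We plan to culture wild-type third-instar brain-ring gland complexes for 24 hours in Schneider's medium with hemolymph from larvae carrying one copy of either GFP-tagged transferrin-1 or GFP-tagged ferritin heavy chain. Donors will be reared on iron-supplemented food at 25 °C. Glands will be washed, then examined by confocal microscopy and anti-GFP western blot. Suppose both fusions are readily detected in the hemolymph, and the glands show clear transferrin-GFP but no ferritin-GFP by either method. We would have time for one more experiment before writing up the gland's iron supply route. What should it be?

Transferrin-GFP in washed glands would show that the tissue can bind or take up that protein. Naming the iron supply route needs more, because the argument would rest on the ferritin negative, and neither readout measures iron.

Both fusions are readily detected in hemolymph, so failed expression or secretion does not explain the difference. Quenching of GFP in acidic compartments could defeat microscopy, but would not by itself empty the western blot. Generally unhealthy cultures also seem unlikely if the glands accumulate transferrin. Iron supplementation should favour loaded ferritin, so there is little reason to blame an empty carrier.

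The harder problem is that both methods depend on the same tag. Transferrin is a single chain carrying one GFP, whereas secreted insect ferritin is a cage of twelve heavy and twelve light chains. With one tagged allele, a cage can carry several GFPs, which could obstruct receptor binding while still permitting secretion. Those donors also make untagged heavy chain, so cages with little or no GFP might enter preferentially and go unseen. Healthy donors do not validate the fusion, since their normal allele could cover the defect.

Ferritin might also be degraded in lysosomes as it releases its iron, removing the evidence of delivery. Repeating the GFP experiment more sensitively would leave the tag problem untouched. Knocking down transferrin-1 would test its importance, but could disturb iron distribution throughout the larva and would not exclude ferritin as a second supplier. Following the iron from untagged carriers addresses the actual claim.

I would use the last experiment to repeat the culture with purified, untagged ferritin and transferrin-1, each loaded with iron-55 and supplied separately near its hemolymph concentration, then count pooled ring glands dissected away from the brains. I would include matched cold incubations to estimate surface binding, and check that the label stays protein-bound in the medium. I am confident that the GFP result alone cannot exclude ferritin, though tag interference remains only a suspicion, and I would describe transferrin as the main supplier only if native ferritin delivered little iron in this comparison.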